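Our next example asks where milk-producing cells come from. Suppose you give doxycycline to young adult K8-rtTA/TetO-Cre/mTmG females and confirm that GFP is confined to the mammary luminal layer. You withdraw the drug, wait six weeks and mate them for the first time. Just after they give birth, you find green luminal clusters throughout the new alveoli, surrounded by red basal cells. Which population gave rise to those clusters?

Dismissing these clusters as a pregnancy artifact would throw away a sound result. That concern arises with K14-rtTA/TetO-Cre, which can mark luminal cells in pregnant mice without doxycycline and so mimic a change of lineage. There, you must exceed the background in stage-matched, never-induced animals. But look at our driver. It is K8-rtTA, for which the limited evidence indicates no detectable leak in a first pregnancy, and the label has stayed in the lineage we marked. Score the clusters normally, and read them as descendants of luminal cells.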